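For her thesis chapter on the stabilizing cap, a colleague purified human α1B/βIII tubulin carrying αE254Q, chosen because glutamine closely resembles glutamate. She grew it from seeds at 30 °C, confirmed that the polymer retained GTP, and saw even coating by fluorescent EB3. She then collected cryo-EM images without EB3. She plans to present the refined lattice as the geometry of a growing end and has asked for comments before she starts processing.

Her controls can all pass with an unfaithful lattice. Used alone, this mutant outgrows wild type, nucleates about three times as fast and bends. Its map will probably understate cap expansion by half, showing around 0.8 Å instead of 1.7 Å.

She should remake the specimen with one part αE254Q to four parts αE254N, refining that proportion until seeded growth matches wild type of the same isotypes. Because speed then agrees by construction, her evidence must come from other properties, such as nucleation and protofilament counts. The chapter should still call the specimen a mimic.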